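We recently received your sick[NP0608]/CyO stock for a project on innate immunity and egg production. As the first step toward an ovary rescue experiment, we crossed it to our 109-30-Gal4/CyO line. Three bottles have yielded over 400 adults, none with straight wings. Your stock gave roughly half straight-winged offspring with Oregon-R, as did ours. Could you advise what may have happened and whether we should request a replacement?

A replacement would behave the same way. 109-30-Gal4 is inserted in sick and fails to complement the lethal NP0608 allele, so expect essentially no straight-winged adults, however many bottles you set up. If they complemented, you would have about 130 among 400, and the Oregon-R crosses show that each chromosome is transmitted normally and is viable over wild type.

I would redesign the experiment, treating 109-30 as a sick mutant chromosome:

1. For ovarian loss of function, drive sick RNAi with 109-30, using temperature-sensitive Gal80 to restrict it to adults, or marked clones. Rescue with an RNAi-resistant UAS-sick.
2. Give controls the same driver, since its carriers may already have one impaired copy of sick, which acts in follicle stem cells.
3. Pilot any other sick allele with 109-30 before scaling up, as it may behave differently. To confirm that the lethality maps to sick in your stocks, cross each to a balanced deficiency removing sick and, if available, an independent lethal sick allele, scoring at least 100 offspring.

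If you try rescuing the original combination, UAS-sick must first restore survival, which ovarian expression alone is unlikely to do. NP0608 is also a Gal4 enhancer trap and may drive your UAS construct outside the ovary, so include a control without 109-30. A cleaner design would use a sick allele lacking Gal4, in clones or a viable allelic combination, with another follicle cell driver, such as tj-Gal4 if its broader expression is acceptable.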